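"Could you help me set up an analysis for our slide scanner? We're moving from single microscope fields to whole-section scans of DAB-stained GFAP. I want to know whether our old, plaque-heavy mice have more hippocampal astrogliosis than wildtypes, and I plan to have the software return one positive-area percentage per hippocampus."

Have it return clustered coverage too. However you capture the images, plaque-heavy mice can show less total GFAP area than wildtypes despite focal astrogliosis. Annotate the subregions, apply one threshold throughout, and measure before and after dropping small objects from the mask. The 1400 µm² cutoff belongs to 40 µm DAB sections at 10×, so inspect it on your scans and also try 700 and 2800 µm². Outcomes vary among labs, so verify each direction using wildtypes stained alongside. Export and report both percentages for every mouse and subregion.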